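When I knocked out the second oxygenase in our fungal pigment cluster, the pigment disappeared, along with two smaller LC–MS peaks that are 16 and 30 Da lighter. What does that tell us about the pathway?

Most likely, all three compounds lie downstream of that oxygenase, so it acts before the two lighter ones are made. If either were its substrate, you would expect that peak to persist or grow in the knockout.

A 16 Da difference suggests one oxygen, and 30 Da suggests an oxygen plus a methylation. The simplest model is that the lightest compound is methylated (+14) and then hydroxylated (+16) to give the pigment. However, 14 Da could also be oxidation of a methylene to a carbonyl, and the smaller peaks could be shunt products or, if the pigment is labile, breakdown products that would vanish along with it. Your oxygenase might also perform several successive oxidations, since a knockout only reveals the first step that needs it.

I would start with the data you have. Check that the smaller peaks have their own retention times, because exact coelution with the pigment suggests in-source fragments, which say nothing about pathway order. Then use accurate mass to distinguish oxygen plus methylation (30.011 Da) from gaining two oxygens and losing two hydrogens (29.974 Da), and compare MS/MS and UV spectra to confirm a shared core. To check for breakdown, rerun a protein-free wild-type extract after a day and a week at room temperature. A peak that grows as the pigment falls can form without enzyme and may not be an intermediate.

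Next, look for what accumulates in the knockout, since that is your best candidate for the substrate. Compare mycelium and medium from three cultures of each strain, in both ionization modes. Search broadly, because the precursor may be colorless, dimerized or much heavier or lighter if the enzyme remodels the skeleton.

If nothing accumulates, the precursor may be unstable or enzyme-bound, or the deletion may have disturbed expression of the cluster. RT-qPCR of the synthase and neighboring genes, together with complementation, will test the last possibility.

To establish the order, feed each lighter compound to the knockout. Restored pigment means that the compound can serve as a precursor and the remaining steps don't need this oxygenase. No rescue is ambiguous because uptake may be poor, so follow up with cell-free extract or the expressed enzyme.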